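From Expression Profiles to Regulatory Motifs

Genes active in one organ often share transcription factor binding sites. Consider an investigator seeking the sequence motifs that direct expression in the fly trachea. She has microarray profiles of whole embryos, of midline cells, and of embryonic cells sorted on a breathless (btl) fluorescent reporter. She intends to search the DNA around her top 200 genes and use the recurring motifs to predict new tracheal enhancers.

The customary procedure ranks genes by enrichment, removes midline genes and searches the remainder, but that remainder is only partly tracheal. The btl enhancer is also active in amnioserosa, lateral ectoderm and endoderm, and a sorter cannot recognise anatomy. A convincing motif could therefore belong to an amnioserosa programme.

The input must be established first. A marker exclusive to the target is enriched by roughly p/f, where p and f are the target's shares of sorted and embryonic RNA. A pure population contributing 5–10% of the embryo's RNA should give ten- to twentyfold enrichment. With btl, expect nearer twofold for trachealess. Expression elsewhere and array compression also lower this ratio, so read it alongside markers of the other labelled tissues. If those rise equally, treat the profile as mixed. This check matters because the evidence rests on a single reporter.

For a mixed profile, admit genes to the motif search only when in situ staining places them in trachea. Alternatively, sort again using a validated narrower enhancer or two labels that coincide only in trachea.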